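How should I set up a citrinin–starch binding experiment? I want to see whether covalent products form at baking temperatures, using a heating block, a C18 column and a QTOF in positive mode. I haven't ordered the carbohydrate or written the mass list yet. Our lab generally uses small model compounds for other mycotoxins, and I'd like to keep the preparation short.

Best answer. You'd be borrowing a simplification from other analytes. A model earns its reputation with particular reaction partners, and a new partner may treat it quite differently. The standard starch mimic, methyl glucoside, eats up citrinin but gives next to no identifiable conjugate. Why is an open question, but your quick preparation would leave you wrongly doubting that binding occurs.

Order soluble starch and heat-stable α-amylase. Dry 200 µg citrinin onto 100 mg starch and heat uncapped at 140 °C for an hour, with single-component controls. Digestion takes only 30 minutes at 95 °C, with 100 µL enzyme in 2 mL water. Clean up with four volumes of acetonitrile, spin and dilute.

For your mass list, subtract CO₂ as well as water from citrinin plus sugar, because the plain ester is nearly invisible. Enter m/z 369.154, 531.207 and, more tentatively, 693.260.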